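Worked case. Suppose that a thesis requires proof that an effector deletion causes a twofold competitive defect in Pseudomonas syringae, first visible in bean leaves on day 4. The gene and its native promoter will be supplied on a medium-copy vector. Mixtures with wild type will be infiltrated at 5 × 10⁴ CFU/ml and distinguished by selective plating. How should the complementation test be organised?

The familiar fear, harm from a strong constitutive promoter, does not arise with this native-promoter construct. Less obvious is that a stopping time must be chosen for a response of unknown pace. Until enough time passes, sluggish and incapable subjects give identical readings. Thus certain Toxoplasma mutants survive drug treatment but are scored as killed, because the patches they clear in host cells are not yet visible on the routine counting day.

The potential straggler here is the complemented strain. Sampling only when the defect emerges could underestimate its recovery and suggest that the deletion is not responsible.

Rescue from a plasmid may be lacking at day 4 and still lacking or incomplete at day 7, yet seem complete at day 14. The evidence is narrow, and the cause, possibly altered expression, is untested. Harvest on all three days, fixing the late plateau sample as the primary endpoint. Compete the mutant and complemented strain separately against wild type at 1:1, and divide each leaf ratio by the inoculum ratio. Judge the construct on day 14, provided that the mutant's index remains below 1.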